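Yeast in a continuously fed flask divide at all hours, but a popular evolutionary model advances them in tidy generations. It can trace a strongly beneficial variant's spread closely while overestimating severalfold how often that variant arises. The rate soaks up the model's errors of timing.

Something similar happens when growth is inferred from cellular ancestry. Forbid any rearrangement of a roughly drawn family tree, refit its dates, and growth can come out far too fast, possibly because misplaced relatives squeeze divisions toward the start. Making one uncertain part rigid bends the parts that can still move.

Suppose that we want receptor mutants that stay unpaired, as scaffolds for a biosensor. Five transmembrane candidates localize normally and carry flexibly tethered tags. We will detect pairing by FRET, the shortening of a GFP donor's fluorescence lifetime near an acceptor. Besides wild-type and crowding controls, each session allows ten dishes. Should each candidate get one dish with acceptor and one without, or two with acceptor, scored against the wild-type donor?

The second design buys replication by declaring all the starting lifetimes identical. That declaration is its tidy generations or unalterable tree, and the pairing estimate is what bends. A candidate whose GFP naturally glows longer could pair substantially yet appear unquenched, and a search for low FRET would favour precisely that impostor. The resemblance is one of inference only, and says nothing about why a lifetime might change.

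That remains unexplained, but a mutation far from the tag can bring a shift as big as FRET's, even in a receptor that otherwise behaves normally. Choose the first design, and get replication from further sessions. Measure both dishes in the same compartment with the same settings. Then divide each candidate's amplitude-weighted lifetime with acceptor by its own lifetime without, subtract the ratio from one, and compare that efficiency with the crowding control.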